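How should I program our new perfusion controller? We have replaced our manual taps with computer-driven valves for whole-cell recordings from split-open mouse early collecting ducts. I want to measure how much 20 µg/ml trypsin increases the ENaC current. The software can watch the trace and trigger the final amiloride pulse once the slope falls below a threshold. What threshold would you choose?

Trigger by the clock. The trypsin response usually crests at 3–5 minutes and then fades, while this segment's current creeps upward unaided. A slope trigger gives each cell a different amount of both.

Program two-minute cycles of washing out and reapplying 4 µM amiloride, checking that washout is complete. Start trypsin at zero. Divide the amiloride-sensitive current at +3 minutes by that at −1 minute. Run the identical program without trypsin in separate cells, and subtract their mean ratio from each treated ratio. These timings come from one laboratory, so pilot them first.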